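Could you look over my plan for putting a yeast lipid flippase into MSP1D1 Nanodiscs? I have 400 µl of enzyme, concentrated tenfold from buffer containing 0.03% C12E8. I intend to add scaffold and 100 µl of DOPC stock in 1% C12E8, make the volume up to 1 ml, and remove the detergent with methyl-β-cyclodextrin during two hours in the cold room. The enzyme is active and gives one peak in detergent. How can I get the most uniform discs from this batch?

When cyclodextrin removes the detergent, the height and sharpness of the disc peak depend on assembly temperature, even with a lipid as fluid as DOPC. Cold mixtures give fewer, more varied discs, probably because lipid exchange lags behind detergent capture. Your most useful change is to replace those two cold hours with a short incubation at 30 °C.

1. Count all the detergent. The concentrator retains micelles, so your enzyme contains about 0.3% C12E8. At 18.6 mM per percent, it contributes 2.2 µmol. The lipid stock contributes 1.9 µmol, making 4.1 µmol.
2. Use glycerol-free buffer and about eight MSP1D1 per enzyme. Go toward sixteen if detergent reaches 0.5–1%, accepting more empty discs.
3. Titrate DOPC upward from zero in 100 µl trials, because the enzyme may bring enough lipid of its own. Recalculate the detergent for each, and treat them as below.
4. Prewarm the mixture for 5 minutes at 30 °C.
5. Add equimolar cyclodextrin in one portion and mix at once. Your proposed mixture needs 41 µl of a 100 mM stock. More can strip lipid.
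6. Hold at 30 °C for 15 minutes, or 10 minutes for the trials. Going to 40 °C gains little and risks denaturation.
7. Now chill the sample. Centrifuge at 100,000 × g for 20 minutes at 4 °C, and run size exclusion cold without detergent.
8. Judge peak height and width at 280 nm, and confirm on a gel that enzyme and scaffold coelute ahead of empty discs.

To check for heat damage, resolubilise some discs with detergent and substrate, and compare turnover per enzyme with your starting material. The cold penalty is established for empty discs, and its size for loaded ones is unknown. If turnover falls, use aliquots to find the lowest temperature that gives a sharp peak and preserves activity.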